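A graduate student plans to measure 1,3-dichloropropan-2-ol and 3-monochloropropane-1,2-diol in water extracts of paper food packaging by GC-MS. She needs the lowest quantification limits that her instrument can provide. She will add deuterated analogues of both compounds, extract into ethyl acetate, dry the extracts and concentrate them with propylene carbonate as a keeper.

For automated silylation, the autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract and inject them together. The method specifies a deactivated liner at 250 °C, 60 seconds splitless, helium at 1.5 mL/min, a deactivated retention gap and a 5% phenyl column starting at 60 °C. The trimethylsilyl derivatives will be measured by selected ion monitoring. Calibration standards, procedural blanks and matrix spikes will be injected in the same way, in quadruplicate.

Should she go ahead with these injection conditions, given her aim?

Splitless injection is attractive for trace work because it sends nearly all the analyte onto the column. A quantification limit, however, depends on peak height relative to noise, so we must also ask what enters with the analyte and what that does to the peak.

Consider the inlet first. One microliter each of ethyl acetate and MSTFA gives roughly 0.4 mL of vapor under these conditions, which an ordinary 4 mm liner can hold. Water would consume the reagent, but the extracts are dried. Any peak distortion from the keeper will show in her planned spikes, but those could look fine even if most of the analyte never became a derivative. Does the reagent stay in the liner long enough to react? The inlet is about 120 degrees above the boiling point of MSTFA, so the injected liquid will vaporize quickly and start leaving with the carrier gas. That temperature suits derivatives already made in a vial, but here it may cut the reaction short. Any lost yield lowers peak height and raises her quantification limit, however well the deuterated analogues preserve accuracy.

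I would keep splitless injection but lower the inlet to about 100 °C as a starting point, giving the liquids more time together. The benefit is not consistent across laboratories, and a cool inlet can transfer analytes poorly, so she should check temperatures on both sides of that value, including the original 250 °C. She should compare raw derivative peak areas and their precision, without normalizing to the labeled standards, and calibrate at the temperature that best serves the less sensitive compound.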